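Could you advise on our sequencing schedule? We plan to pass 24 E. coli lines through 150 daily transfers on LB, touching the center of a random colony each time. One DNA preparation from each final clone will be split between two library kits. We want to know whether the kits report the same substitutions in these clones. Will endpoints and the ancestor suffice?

Sampling the same position over and over can enrich whatever thrives there, so that the material retained misrepresents its source. Similarly, flushing a mouse's brain vessels before sectioning probably removes loose early clots, leaving only lodged ones to count. In your system, center picking yields slower, more stress-tolerant lines than edge picking, probably through starvation. Anyone estimating the typical effects of new mutations should resuspend each whole colony and streak from the mixture.

For that selection to mislead, however, your claim must depend on the mutations being representative. Yours concerns two kits reading the same tube of DNA. Picking may influence which substitutions are present, but both kits receive exactly the same ones.

So endpoints and the ancestor will suffice. Transfer as planned, sequence both sets of libraries to comparable depth, and compare the calls clone by clone.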